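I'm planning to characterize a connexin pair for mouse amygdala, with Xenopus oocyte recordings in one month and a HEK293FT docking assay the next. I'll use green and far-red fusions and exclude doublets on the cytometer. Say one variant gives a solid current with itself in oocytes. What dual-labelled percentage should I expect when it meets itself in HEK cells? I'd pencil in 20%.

Your estimate assumes that docking belongs to the protein alone and travels with it between species. But the host cell can influence an interaction, so a positive in one needn't recur in another.

Going from frog to human cells, 20% could be far too high. You might see the compatible range, roughly 12–25%, or just the 1–3% background. An engineered connexin can self-couple in oocytes with nothing detectable in mammalian cells or animals. With one unexplained example, I can't give you odds.

Keep the variant and measure it. Run about six replicates beside its partner pairing and a known incompatible pair, and check that it reaches the membrane. Then patch it in cells lacking Cx43 and Cx45. If both variants stay at background alone and couple together, carry on. Redesign if the self-coupling follows you into mammalian cells.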